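A barrier can make a good treatment look weak by slowing molecular traffic. A reagent aimed at a membrane transporter's inner face may inhibit it only partly, because too little enters the cell. Enough detergent to open the membrane reveals the full effect.

Likewise, gently isolated plant leaf hairs stay mostly pale after a brief Toluidine Blue stain and seem short of pectin. Their undamaged cells probably admit dye slowly, since an hour's staining colors them.

**Exercise**

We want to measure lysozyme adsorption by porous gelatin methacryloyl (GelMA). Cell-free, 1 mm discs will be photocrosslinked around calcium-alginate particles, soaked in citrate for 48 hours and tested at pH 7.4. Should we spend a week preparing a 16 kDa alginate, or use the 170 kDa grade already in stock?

**Solution**

The template must cross an intact network, and such crossings can lag far behind the reaction that precedes them. GelMA acts as the membrane, although traffic runs outward. It probably holds back long alginate chains, whose negative charges could bind lysozyme and inflate the adsorption credited to GelMA.

Choose 16 kDa, changing the traveler because the barrier must stay. Citrate can dissolve 170 kDa alginate yet leave it inside for two days, while the shorter material can clear. Prepare it by stirring 20 mg/mL alginate at 80 °C for three days, dialyzing at 3.5 kDa and freeze-drying. Laboratories disagree on this effect, so leach fluorescein-labeled pilots of both grades and inspect their centers for remaining signal.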